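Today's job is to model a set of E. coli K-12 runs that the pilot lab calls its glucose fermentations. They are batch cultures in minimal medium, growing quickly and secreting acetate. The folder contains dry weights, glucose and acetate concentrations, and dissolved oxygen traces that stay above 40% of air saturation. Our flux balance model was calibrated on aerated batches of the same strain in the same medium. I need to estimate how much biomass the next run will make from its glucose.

Dissolved oxygen never drops below 40%, so these cells are respiring. The lab uses "fermentation" to mean any tank culture, and acetate overflow is normal during fast aerobic growth on glucose.

I looked at those traces first because an oxygen-free run would have changed my plan. Total fitted ATP maintenance, counting the growth-associated and non-growth-associated parts, is around 70 mmol/gDW/h in rapidly growing aerobic E. coli. Without oxygen it is around 20 and hardly moves with growth rate. Carrying our aerobic fit into that condition would overcharge the cells and predict too little biomass, so I would have had to replace both parameters.

Here the calibration and the runs share their strain, medium and oxygen status. I will keep the existing maintenance, leave oxygen available, constrain glucose uptake and acetate secretion to the measured rates, and maximize growth. Dividing growth rate by glucose uptake gives the yield, which I will multiply by the glucose supplied. Since labs disagree about maintenance values, I will compare that yield with our dry weights before sending the estimate.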